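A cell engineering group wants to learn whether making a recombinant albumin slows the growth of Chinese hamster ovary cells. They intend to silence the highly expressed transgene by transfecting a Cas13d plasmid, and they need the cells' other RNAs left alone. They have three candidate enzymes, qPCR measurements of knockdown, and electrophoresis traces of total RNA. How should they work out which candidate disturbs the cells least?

Start with how the damage arises. Binding its target activates Cas13d, which can then cut other RNAs. An abundant target activates more enzyme. Loss of any bystander therefore depends on both the amount of active enzyme and its readiness to cut that particular RNA.

A trace reports mostly on rRNA. If orthologs differ in their preference for rRNA, as they may, fragment intensity need not follow mRNA damage. Indeed, DjCas13d can spare rRNA while dysregulating hundreds of genes, and the cleaner hfCas13d can fragment it. A readout that can invert the order cannot even justify excluding a candidate.

We therefore need an untargeted mRNA as the witness. Put every enzyme in the same backbone with mCherry. With a non-targeting guide, fluorescence is N = B + E, where B is background and E is that construct's normal output. With a targeting guide, it is T = B + rE, where r is the fraction retained. Subtracting and dividing cancels E:

r = (T − B)/(N − B).

Because E differs between constructs, each enzyme needs its own control. Transfect three or four replicates per guide, using matching albumin spacers and each ortholog's own direct repeat. At 48 hours, measure knockdown and fluorescence at fixed exposure. An inactive enzyme would also give r near one, so choose the value nearest one only at comparable knockdown. Test the difference through the enzyme-by-guide interaction in a two-way ANOVA.

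The ratio does not cancel enzyme dose, so blot a shared tag in non-targeting wells. Unless the dirtier enzyme is less abundant, titrate it down with filler DNA and repeat.

Support for this proxy is limited to overexpressed targets in a little human and mouse cell work. To check it in hamster cells, or break a tie, run triplicate RNA-seq against each enzyme's control. Count genes changing at least 1.4-fold in either direction at adjusted p below 0.1.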